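Anyone running a migration assay would assume that cells which cross the porous membrane stay on its underside to be counted. I read that over a day or more some drop into the well below, so discarding the well understates crossing, especially when a treatment weakens adhesion.

Crab physiologists face something similar. A molting hormone sits in small patches of an organ that tears easily around the molt. Losing those patches imitates hormone release, and a reference peptide spread throughout the organ gives no warning. Both methods abandon a particular part of what they measure.

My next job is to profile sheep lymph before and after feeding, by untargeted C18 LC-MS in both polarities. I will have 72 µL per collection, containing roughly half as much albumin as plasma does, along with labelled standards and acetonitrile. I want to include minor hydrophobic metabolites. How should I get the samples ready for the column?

I can't avoid abandoning something either, since the protein must come out. That pellet could be my lower well, holding metabolites bound to albumin. They would read low, and I might miss a feeding response. Standards added with the solvent could reassure me falsely, like the crab reference.

For serum and plasma, the known improvement is 1% formic acid before acetonitrile, which possibly loosens binding. It gives higher signal in both polarities and better repeatability mostly in positive mode. Less acid underdelivers, and acidifying afterwards does not recover the signal.

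For lymph this is only a suspicion, so I'll test five pooled replicates with pretreatment and five without. The treated ones get 8 µL of 10% acid per 72 µL, a vortex, then 320 µL of cold acetonitrile. I'll acidify every study sample if intensities rise, coefficients of variation shrink and my priority compounds hold up.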